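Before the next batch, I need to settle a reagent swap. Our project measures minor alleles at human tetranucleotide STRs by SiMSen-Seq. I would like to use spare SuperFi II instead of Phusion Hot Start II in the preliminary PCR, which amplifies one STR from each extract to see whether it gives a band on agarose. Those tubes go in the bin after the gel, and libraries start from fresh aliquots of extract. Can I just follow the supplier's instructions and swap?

The product of this PCR never enters a library. Neither its amplicons nor its enzyme and buffer will reach the reactions that I sequence.

I would think differently about making the same swap in the barcoding step. There, with the mix carried straight into a SuperFi II adapter PCR, the SuperFi II system gives roughly double the n−1 stutter of the Phusion system. Shared proofreading and binding domains don't prevent that, and UMI consensus leaves the ratio on average. A change at that step would call for measuring stutter and STR yield on known single-source DNA.

Here I only need to know whether an extract amplifies. A few more molecules that are four bases short will run within the same band on an ordinary agarose gel, and my answer will still be yes or no. That holds whether enzyme or buffer is behind the extra slippage, so a sequencing comparison would tell me nothing useful.

I will use the spare SuperFi II as the supplier directs, with the normal positive and no-template controls.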